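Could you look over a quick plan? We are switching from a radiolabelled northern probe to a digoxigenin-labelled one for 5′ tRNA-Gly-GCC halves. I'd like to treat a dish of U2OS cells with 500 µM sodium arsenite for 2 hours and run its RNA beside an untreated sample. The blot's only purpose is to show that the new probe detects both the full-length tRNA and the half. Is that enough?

Yes, that design will do. The choice of stressor becomes a problem when you need an antioxidant to block cleavage or want to attribute the cutting to oxidation. In U2OS cells, N-acetylcysteine suppresses the halves from menadione but not those from arsenite, although experience differs among labs and anyone relying on that contrast should verify it. You are only asking whether a probe detects a fragment. Arsenite produces that fragment in these cells, and how it does so has no bearing on your test.

Harvest both dishes at 2 hours using an extraction that retains small RNAs. Load equal amounts on a denaturing polyacrylamide gel beside a small RNA ladder, then transfer and hybridise. Look for full-length tRNA in both lanes and a band of roughly 30 to 35 nucleotides that is stronger after treatment. Take a long exposure too, because halves are a small fraction of the total.

You need no antioxidant lanes or additional stressors. Go ahead with arsenite as your positive control.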